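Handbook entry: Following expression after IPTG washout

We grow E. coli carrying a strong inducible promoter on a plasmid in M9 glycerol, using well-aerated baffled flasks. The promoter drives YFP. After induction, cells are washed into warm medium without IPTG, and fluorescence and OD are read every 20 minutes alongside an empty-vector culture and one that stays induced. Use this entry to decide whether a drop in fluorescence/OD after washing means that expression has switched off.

Falling ratios can mislead when the flavin-binding reporters EcFbFP or PpFbFP are strongly expressed in minimal medium, partly through degradation and possibly through flavin shortage. This construct uses YFP, which is stable, needs no flavin and has the oxygen it requires. The ordinary reading applies.

1. Subtract the empty-vector fluorescence/OD from each sample's ratio to obtain c, because cells have a glow of their own.
2. Fit the growth rate μ where ln(OD) rises linearly, since growth sets how quickly existing YFP is diluted.
3. Fit the slope s of ln(c) against time within that interval. Skip the first readings after washing, when YFP made earlier is still maturing.
4. Calculate net production per biomass as c(μ + s), which accounts for dilution. If c halves with each doubling, production has essentially stopped.
5. Compare this with the culture that stayed induced, to isolate the effect of removing IPTG. Report lower production as the promoter turning down. No second reporter or blot is needed.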